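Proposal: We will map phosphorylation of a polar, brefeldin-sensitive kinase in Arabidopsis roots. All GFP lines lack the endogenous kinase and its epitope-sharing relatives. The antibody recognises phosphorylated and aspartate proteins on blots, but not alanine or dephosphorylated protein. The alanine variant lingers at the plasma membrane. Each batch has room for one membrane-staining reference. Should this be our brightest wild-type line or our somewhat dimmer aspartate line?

Review: Cross-reaction with related kinases is the customary objection, but your genetic background removes it.

My concern is that the reference may be chosen for total abundance, although the probe reads one temporary state. If molecules enter that state as they move away, a crowded compartment can offer almost nothing to bind.

The lingering alanine variant suggests that this applies to your plasma membrane. The bright wild-type line could then fail in perfectly good batches, and you would keep discarding them.

Choose the aspartate line. Your antibody binds it, which many do not, and its epitope is beyond the reach of phosphatases, so it can stain membranes where wild type stays blank. Phosphorylated wild type is probably a short-lived pool inside the cell, though the support for this pattern comes from a single antibody.

Confirm first that mimic staining follows GFP, and describe it as evidence of detection only. For the mapping itself, compare wild type with and without brefeldin A at 10 µM for 30 minutes, treating the knockout alike. Look for internal, GFP-associated signal that the knockout lacks, and do not reject batches for blank untreated wild-type membranes.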